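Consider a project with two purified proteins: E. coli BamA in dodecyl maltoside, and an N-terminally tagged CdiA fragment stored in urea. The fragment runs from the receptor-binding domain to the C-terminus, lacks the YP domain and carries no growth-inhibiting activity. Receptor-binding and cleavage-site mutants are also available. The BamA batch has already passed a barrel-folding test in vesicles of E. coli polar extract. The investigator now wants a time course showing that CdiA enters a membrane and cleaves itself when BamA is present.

Most people would reuse the polar extract, since it looks native, keeps BamA active and ought to suppress spontaneous insertion. Expect it to suppress the signal as well. CdiA seems to use BamA as a docking site and to enter the bilayer without help from BamA's gate, so the folding test cannot identify a suitable lipid. Extract also lacks lipopolysaccharide and is a poor copy of the outer membrane.

Use DMPC, the saturated C14 phosphatidylcholine. This choice matters more than any other. Cleavage weakens with C12 and C10 chains, and is undetectable with C16, C18 or unsaturated PC, or with short-chain PE or PG.

1. Add 40 µl of sonicated aqueous DMPC at 20 mg/ml to 200 µl of 10 µM BamA in Tris-buffered saline, pH 8, with 0.03% dodecyl maltoside. Make a matching sample without BamA.
2. Leave on ice for five minutes, dilute with 8 ml of detergent-free buffer and chill for 30 minutes.
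3. Spin for two hours at about 250,000 × g. Resuspend in 200 µl and sonicate briefly until translucent.
4. Mix about 2.5 µM reconstituted BamA with 1 µM CdiA straight from its urea stock. Sample over four hours, holding 25 °C carefully because DMPC melts near 24 °C.
5. Blot for the tag and divide the cleaved signal by the sum of cleaved and uncleaved signals.
6. Run both mutants. The binding mutant should behave much as wild type does with empty liposomes, and the cleavage-site mutant should remain whole.
7. If cleavage is weak, pellet the vesicles and wash with carbonate to assess insertion separately. Most CdiA should be stably associated within half an hour.

Empty DMPC should cleave only about a tenth of the protein, leaving BamA's severalfold stimulation easy to see. DMPC may work because its thickness resembles that of the outer membrane, but this is unproven. Recheck the lipid ranking if you change the temperature or use blends.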